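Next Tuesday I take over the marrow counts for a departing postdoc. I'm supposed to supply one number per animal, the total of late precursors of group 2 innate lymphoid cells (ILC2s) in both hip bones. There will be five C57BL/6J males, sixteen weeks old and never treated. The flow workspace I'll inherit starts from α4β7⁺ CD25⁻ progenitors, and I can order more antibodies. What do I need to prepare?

That workspace needs editing. In resting adult marrow of this strain, late precursors are α4β7-low, so its starting gate discards some of them. With no settled figure for that loss, I'd only keep the gate if counting a few mice both ways, with a working stain, showed it was small. I also need ST2 for excluding ILC2s, because CD25 lets some slip past. I'll order the missing antibodies, leave α4β7 recorded but ungated, and count live singlets that are lineage-negative CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺.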